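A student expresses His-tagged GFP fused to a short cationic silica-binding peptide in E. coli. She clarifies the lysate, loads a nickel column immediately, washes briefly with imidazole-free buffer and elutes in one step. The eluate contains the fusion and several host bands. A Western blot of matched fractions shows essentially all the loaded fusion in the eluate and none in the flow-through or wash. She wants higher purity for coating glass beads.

**When does a fusion like this need extra treatment before loading?**

It may when soluble target escapes binding, possibly through tag masking. Incubating unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature can then improve capture.

**Which observation decides her case?**

The blot places essentially all the fusion in the eluate, so capture is already working.

**What should she do next?**

She should keep loading promptly, add a longer wash with about 20 mM imidazole, and elute with a gradient. Overnight detergent would risk clipping with no lost protein to recover.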